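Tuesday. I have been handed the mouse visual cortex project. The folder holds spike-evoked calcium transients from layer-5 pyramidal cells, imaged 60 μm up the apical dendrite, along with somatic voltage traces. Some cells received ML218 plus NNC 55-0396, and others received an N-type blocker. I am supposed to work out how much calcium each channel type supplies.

I could compute 1 − drug/control today, but that presumes an unchanged spike at 60 μm, and my somatic traces can't establish that.

I should expect the T-type pair to lower the dendritic spike and so recruit fewer channels of other types. Even a drop of a third wouldn't prove much T-type influx. N-type block may actually add calcium, since less BK potassium current means a wider spike. Other labs don't all agree, so I need to see the size and direction in our cells.

My priority is therefore voltage imaging at that spot under each treatment. I'll load JPW1114 for 30 minutes, repatch dye-free and record at 20 kHz, comparing heights and peak-aligned traces in 8–10 cells.

Next I'll repeat N-type block on top of 1 μM iberiotoxin and calculate 1 − (both drugs)/(iberiotoxin alone). A switch from gain to loss would support BK coupling, though the number belongs to a broadened spike.

If the T-type pair shrinks the spike, I'll mark its share unresolved and order an unrelated blocker. For now, I can report only drug-sensitive fractions, unranked and flagged for possible spike changes.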